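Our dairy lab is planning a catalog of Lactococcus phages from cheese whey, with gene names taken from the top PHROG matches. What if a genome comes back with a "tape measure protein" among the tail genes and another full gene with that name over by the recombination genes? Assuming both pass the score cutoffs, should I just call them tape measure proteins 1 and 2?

Check the one by the recombination genes before numbering them. Tailed phages like these normally have a single tape measure gene, and protein families can carry mistaken names. Passing a cutoff establishes similarity to the family but doesn't test its name. Whether any family in your dairy phages is affected is an open question, so let the protein's own evidence decide.

Make an HHblits profile using UniRef30 and run it against pdb70, even though the protein already has a label. Look at the first hit with better than 80% probability and an E-value smaller than 1e-3. See how much of the protein it spans, then compare its function with those of the flanking genes.

If the evidence favors the existing name, leave it. If the clues clash, only a little domain aligns, or you get nothing usable, enter "function uncertain". If a broad hit and the flanking genes both suggest, say, a recombination protein, while the tail gene accounts for the tape measure, your first move is to enter that function as putative and save the PHROG name, release and evidence beside it.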